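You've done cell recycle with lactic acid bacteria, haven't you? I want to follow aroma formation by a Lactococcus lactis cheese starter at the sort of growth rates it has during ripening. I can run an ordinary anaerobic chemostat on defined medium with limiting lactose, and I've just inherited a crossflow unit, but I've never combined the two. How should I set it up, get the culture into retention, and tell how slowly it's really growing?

I have no bench experience of my own, but retentostats are well established for L. lactis. Put the crossflow unit in a short external loop with a sterilisable 0.2 µm membrane, tubing of low oxygen permeability and a gentle pump. Keep the loop below about a tenth of the culture volume, count it in the total, and test it for sterility first.

Run your chemostat at 30 °C, pH 5.5 and 0.025 to 0.05/h, with about 5 to 10 g/L lactose. After five volume changes, keep the feed unchanged and switch the outflow to permeate under level control. Circulate quickly, keep the permeate flux low, and watch the pressure for fouling. Check that amino acids remain in excess.

Measure dry weight every two days, keeping samples small. Growth rate is the slope of log biomass against time plus the fraction removed per hour. Fit a maintenance model to smooth it, and use live/dead staining to correct for death, since plates miss nonculturable cells. Expect around 0.001/h or less after two to three weeks. If fouling defeats you, or you want a steady rate, a controlled bleed sets growth at roughly bleed flow divided by volume.

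For aroma, use headspace nitrogen instead of sparging to limit stripping, and compare broth with permeate initially, because membranes and tubing absorb volatiles.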